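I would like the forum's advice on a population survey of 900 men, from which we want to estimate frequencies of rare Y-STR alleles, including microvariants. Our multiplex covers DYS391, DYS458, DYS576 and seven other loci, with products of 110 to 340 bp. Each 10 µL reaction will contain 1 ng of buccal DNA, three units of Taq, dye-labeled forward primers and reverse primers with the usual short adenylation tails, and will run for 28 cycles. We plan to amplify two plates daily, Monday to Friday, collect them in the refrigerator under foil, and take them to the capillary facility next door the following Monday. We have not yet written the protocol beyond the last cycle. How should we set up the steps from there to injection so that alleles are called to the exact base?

Your usual finish would be a final extension, refrigeration, and denaturation in formamide. Since a one-base shift could masquerade as a rare microvariant, it is worth checking what could change apparent length along the way.

Incomplete adenylation is the familiar cause, but tailed primers, only 1 ng of template and plentiful Taq should handle that, given a final extension. Foil protects the dyes, good seals prevent evaporation, and the trip next door is trivial. Differences in electrophoretic mobility are handled by size standards and allelic ladders.

That leaves the wait. Friday's plates will sit for three days and Monday's for seven, with three units of Taq in 10 µL, several times the usual concentration. Taq survives cycling, and refrigeration slows it without necessarily stopping it. With leftover nucleotides, it might add further untemplated bases to some products, giving shoulders or peaks one base too long. I cannot say that this will happen in your multiplex, but the tails do not exclude it, and a ladder would not correct it. Freezing removes that dependence at almost no cost.

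I would finish with 30 minutes at 60°C, cool the plates, and move them promptly to −20°C, sealed and under foil, instead of the refrigerator. Thaw them only when the facility is ready to run them. Add about 1 µL of product to 9 µL of deionized formamide containing size standard, heat at 95°C for three minutes, chill, and inject that day, calling alleles against a sequence-verified ladder in each run.

I am fairly confident that this will give you clean peaks callable to the base, whichever day they were amplified. As one precaution, confirm each rare microvariant with a fresh amplification, injected the same day, before it enters your frequency table.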